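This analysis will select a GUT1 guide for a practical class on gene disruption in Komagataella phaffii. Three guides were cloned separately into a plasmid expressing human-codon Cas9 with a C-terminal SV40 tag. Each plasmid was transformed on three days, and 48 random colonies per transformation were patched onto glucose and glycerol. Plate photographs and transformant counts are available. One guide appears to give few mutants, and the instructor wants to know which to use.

A hasty report could blame the weak guide's performance on the SV40 nuclear localization signal and call for a needless rebuild. That concern arises when MAD7 is used in this yeast, where SV40 can cost tenfold in editing relative to the host's Set7 signal. These plasmids express Cas9, which works well with SV40. We will therefore keep the backbone and compare guides in the ordinary way.

1. We will score a colony as disrupted if it grows normally on glucose and poorly on glycerol, excluding patches that fail on glucose.

2. We will divide disrupted colonies by scorable colonies for each transformation, then report each guide's mean and range across days alongside transformant yield.

3. We will sequence the target in several mutants per guide to confirm frameshifts.

4. We will select the guide with the highest consistent frequency, p, using yield to settle close cases.

Each student will patch at least ln(0.05)/ln(1−p) colonies, rounded up, for a 95% chance of finding a mutant.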